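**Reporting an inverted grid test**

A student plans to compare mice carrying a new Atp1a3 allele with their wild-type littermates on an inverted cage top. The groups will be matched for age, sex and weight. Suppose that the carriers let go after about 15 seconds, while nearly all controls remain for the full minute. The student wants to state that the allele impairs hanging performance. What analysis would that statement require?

An ordinary comparison of time to fall is sufficient.

Cage-top time can mislead when similar times are taken as proof of normal movement. Atp1a3 +/D801Y mice on C57BL/6NCrl, for example, do not differ significantly from wild types on that measure, although they fall much sooner from a thin rod. A result of that kind calls for examining how the animals hold on and adding the rod.

Here the carriers fall at about a quarter of the time limit while controls last to the end. The grid has already exposed the impairment. Whatever holds the carriers use, they are not enough to keep them on, and a second apparatus is unnecessary for the proposed statement.

Treat each mouse as the experimental unit and plot the individual times. Animals still hanging at one minute have lasted at least that long, so use an analysis that allows for the cutoff, such as a log-rank test with one observation per mouse. Give the size of the difference and the proportion of each group finishing. Then report impaired hanging performance, as the student intended.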